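A protein that opens DNA in one cell type may have its binding sites altered by only a few dozen relevant variants. Among thousands from a whole tissue, these disappear. Testing each cell type's accessible regions separately brings them back into view.

Yeast assays for protein binding pose a similar difficulty. For reasons nobody knows, a true interaction may register in just a small minority of colonies, so a mixture of colonies looks doubtful even though individual ones are clearly positive. Either way, lumping unlike things together buries the informative ones.

**Exercise**

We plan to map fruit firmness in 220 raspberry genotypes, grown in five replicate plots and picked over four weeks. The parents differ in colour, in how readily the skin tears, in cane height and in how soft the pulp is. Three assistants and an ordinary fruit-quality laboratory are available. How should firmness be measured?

**Solution**

"Firmness" here covers two properties, and a combined measure would weaken any effect restricted to one. Skin and pulp are the counterparts of the cell types or colonies, and squeezing a whole fruit by machine is the pooling. Real loci could go undetected.

In strawberry, limited evidence shows that separate hand scores can outperform non-destructive compression, possibly for this reason. For raspberry it is only a suspicion, so build in a check. Train the assistants together to score skin strength and pulp firmness from one to nine. Start with three freshly picked fruits per plot, taking compression readings before handling. Model each trait with date and assessor effects, then compare heritability and genomic prediction of withheld genotypes. Map the two hand scores as primary traits unless the machine does at least as well on both counts.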